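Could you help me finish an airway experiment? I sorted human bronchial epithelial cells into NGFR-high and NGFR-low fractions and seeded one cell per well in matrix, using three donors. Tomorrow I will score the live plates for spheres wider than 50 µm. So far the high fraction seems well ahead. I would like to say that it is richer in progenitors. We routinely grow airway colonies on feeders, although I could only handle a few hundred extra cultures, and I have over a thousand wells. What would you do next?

Spend those extra cultures on replating, and give a good share to wells where you see nothing. If NGFR-low progenitors make smaller clones, many will fall below 50 µm, and a difference in growth will pass for a difference in frequency. Adding donors would only repeat that error.

1. Score all wells tomorrow without fixing them. For each donor and fraction, call the proportion with spheres v.
2. Replating everything would be best. Since you cannot, draw wells at random from both the sphere-bearing and the apparently empty groups.
3. Digest the matrix and dissociate each chosen well on its own, then seed it onto feeders. Confirm that your conditions support colonies from both fractions. Use the whole harvest when little or nothing was visible, and a recorded portion for big spheres.
4. Count epithelial colonies, calling a well positive if it gives any. Let a be the positive proportion among sphere-bearing wells and b the positive proportion among the rest.
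5. Estimate frequency as v × a + (1 − v) × b. When most wells look blank, even a modest b changes the answer considerably.
6. For each positive well, divide colonies by the portion seeded. Present the median and spread of these outputs separately from frequency.
7. See whether the conclusion survives a requirement for several colonies, since one might come from a founder that never divided.

Sphere counts will suffice only if a is near one and b near zero in both fractions. Inspection can miss roughly half of mouse mammary luminal progenitors, but that figure rests on one culture system, so let your own b tell you about airway cells.

Describe the result as the frequency of cells yielding colony-forming cells after culture. Plate freshly sorted cells too if you care about their activity at isolation, and make no stem cell claim without transplantation.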